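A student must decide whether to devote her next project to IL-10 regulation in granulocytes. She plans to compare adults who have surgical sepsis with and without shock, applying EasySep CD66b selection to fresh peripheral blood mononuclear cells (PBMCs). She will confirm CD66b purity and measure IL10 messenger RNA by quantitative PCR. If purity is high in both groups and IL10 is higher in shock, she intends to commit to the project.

**1. Would that result justify a project on granulocytes?**

It would not do so alone. Applied to fresh PBMCs from adults with surgical sepsis, this selection yields two populations: CD66b-high CD14⁻ granulocytic cells and CD66b-low CD14⁺ monocytic cells. Her purity figure includes both. Higher IL10 could reflect a change in granulocytes, a change in monocytic cells, or simply a greater proportion of monocytic cells in shock.

**2. How can she tell whether the second population matters?**

There is no settled percentage to borrow, so she should examine a few products from each group. She blocks Fc receptors and stains for viability, CD66b, CD14 and CD15, setting the CD66b cutoff with a control that omits only that antibody. She gates live single cells without trimming away monocytes by scatter. On a plot of CD66b against CD14, she counts the CD14⁺ CD66b-low population, including its members below the cutoff. CD15 serves only as a cross-check, because it can resolve the subsets poorly in these samples.

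She then converts the monocytic cell fraction, f, into an RNA fraction using fr/(fr + 1 − f), where r is RNA per monocytic cell divided by RNA per granulocyte. Supposing r were 4, cell fractions of 5% and 20% would give about a sixth and a half of the RNA. Their share of IL10 would be larger still if their RNA were richer in that transcript.

**3. How should she make her decision?**

If the monocytic contribution is negligible for IL10, she can proceed, retaining CD14 in her purity panel. Otherwise, she should give both proportions and report the result for "CD66b⁺ cells from PBMCs." Her first option to try is then a CD66b-high CD14⁻ sort or CD14 depletion ahead of selection, followed by fresh checks of composition, recovery and activation. She should commit to the granulocyte project if the IL10 difference persists in cells that pass those checks.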